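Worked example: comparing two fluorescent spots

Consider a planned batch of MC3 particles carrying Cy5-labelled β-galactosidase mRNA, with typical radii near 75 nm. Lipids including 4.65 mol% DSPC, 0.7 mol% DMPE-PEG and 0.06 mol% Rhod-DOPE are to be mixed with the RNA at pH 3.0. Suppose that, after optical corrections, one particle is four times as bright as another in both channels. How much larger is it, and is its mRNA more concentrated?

An unresolved spot collects light from every fluorophore in a particle. In this formulation, the light from premixed Rhod-DOPE, like that from mRNA, increases roughly in proportion to volume. The brighter particle therefore has 4^(1/3), or about 1.6, times the radius, and its unchanged Cy5/rhodamine ratio means equal cargo concentration.

Reading rhodamine as area would wrongly give twice the radius and half the concentration. To measure area, exchange 0.35 mol% of DMPE-PEG for Atto-488-DMPE-PEG. Here, report a radius about 60% larger with the same loading density.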